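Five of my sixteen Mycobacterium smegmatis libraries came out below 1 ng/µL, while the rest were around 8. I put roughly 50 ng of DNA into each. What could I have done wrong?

My best bet is that those five had less usable DNA than you thought, especially if you measured by NanoDrop, which also counts RNA. Recheck them and two successful extracts with Qubit dsDNA HS, mixing well first because viscous genomic DNA samples unevenly. If they read low, recalculate the input or add PCR cycles as your kit recommends.

Next is inhibitor carryover, such as CTAB, phenol, ethanol or EDTA, particularly with a tagmentation kit. Suspect this if the five share an extraction batch, have worse A260/230 ratios, or needed larger volumes to reach 50 ng. A 1× bead clean-up with elution in 10 mM Tris usually fixes it.

If the DNA looks fine, suspect losses during the prep. Failures along one row or at the end of the plate suggest a pipetting problem, missed index primers or dried beads. Resuspend beads thoroughly, wash with fresh 80% ethanol, and elute while the clean-up pellet is still slightly glossy.

Repeat the five from cleaned, requantified DNA with one good extract as a control, keeping the supernatants until you have measured the libraries. Re-extract any that fail again. Before that, though, check the weak libraries on a TapeStation. At 600 bp, 0.5 ng/µL is about 1.3 nM, so those with a clean peak may still be sequenceable.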